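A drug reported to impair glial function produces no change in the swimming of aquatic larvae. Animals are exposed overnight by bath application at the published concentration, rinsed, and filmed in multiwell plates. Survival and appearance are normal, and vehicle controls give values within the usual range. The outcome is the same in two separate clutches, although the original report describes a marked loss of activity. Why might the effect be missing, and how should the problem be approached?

My first suspicion is that the effect washes out between rinsing and filming, since small larvae can recover quickly from a reversible drug. Film the same animals before dosing, after an hour, after overnight exposure while still in drug, and at intervals after rinsing. If activity drops and then recovers, record within that window.

The next possibility is that too little active drug gets in. Two clutches treated from one bad stock would agree perfectly, and compounds can degrade, precipitate or stick to plastic overnight. Make fresh stock, protect it from light, buffer the medium, and match the original salt form, larval stage and volume per animal.

The assay may also demand too little. Glia clear potassium and transmitter during sustained activity, so impaired larvae can look normal when idling in small wells. Match the original lighting and arena, then add ten minutes of repeated taps or dark flashes and measure decline and recovery.

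One plate can test all three explanations. Compare vehicle, old stock, and fresh stock at one, three and ten times the published concentration, with about 16 larvae each. Apply the challenge before and after rinsing, and include a sedative control to confirm that reduced swimming is detectable.

If that is negative, measure the glial target directly, try an unrelated inhibitor or a knockdown, and ask the authors for their exact protocol and supplier.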